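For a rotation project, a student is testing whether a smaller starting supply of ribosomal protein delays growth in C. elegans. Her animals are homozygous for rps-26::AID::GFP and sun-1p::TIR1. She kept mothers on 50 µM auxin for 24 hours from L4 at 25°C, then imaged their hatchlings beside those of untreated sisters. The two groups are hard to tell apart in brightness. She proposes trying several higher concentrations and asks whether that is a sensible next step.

Start from what sets the signal. Protein at hatching equals what the mother loaded, plus what the embryo made, minus what it degraded. Auxin-induced loss requires both TIR1 and auxin, so the promoter determines where and when loss is possible, while the dose adjusts its rate.

It follows that titration is futile when TIR1 does not remove protein in a way that lasts until hatching. That is the concern with gld-1p, which acts mainly in the distal germline and can leave hatchlings unaffected at 1 mM. Her strain carries sun-1p, which acts in the germline and early embryo and can lower this protein in hatchlings. Her dose is simply well below the usual 250 µM, so she should titrate as proposed.

Try 0, 125, 250 and 500 µM on the same schedule. Background-subtracted fluorescence F tracks protein amount, so dividing by body area A gives a proxy for concentration. Choose the dose at which treated F/A is 0.85-0.90 of the control value. Then compare d(ln V)/dt, where V is volume, over 2.5-6 hours after hatching.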